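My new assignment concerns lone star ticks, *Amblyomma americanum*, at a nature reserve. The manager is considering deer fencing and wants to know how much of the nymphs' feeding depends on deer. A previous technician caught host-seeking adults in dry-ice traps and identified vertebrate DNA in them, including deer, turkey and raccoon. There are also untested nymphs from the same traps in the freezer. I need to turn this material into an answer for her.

These adults have each had two meals, and I cannot tell which one I am seeing. In *Ixodes ricinus*, larval host DNA can remain after two molts, sometimes as the sole detection. If that happens here, a deer-only adult might have used deer as a larva and a missed turkey as a nymph. The evidence is slim, inconsistent between laboratories and from another species, so I should check lone star adults reared on two distinct blood sources.

Meanwhile, I will mark adult detections as larval or nymphal, stage unresolved, and retain pairs of hosts that pass contamination and cross-reaction checks. I will assay the frozen nymphs in triplicate for larval hosts.

Counting each host once per tick, I will find deer's fraction of all detections in adults (A) and nymphs (L). Assuming comparable cohorts and detectability, deer's nymphal share is about (A − fL)/(1 − f), where f is the larval fraction of adult detections. I will vary f widely, drop values producing negative shares, and give the manager only conclusions that hold throughout. Direct confirmation needs nymphs taken from animals.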